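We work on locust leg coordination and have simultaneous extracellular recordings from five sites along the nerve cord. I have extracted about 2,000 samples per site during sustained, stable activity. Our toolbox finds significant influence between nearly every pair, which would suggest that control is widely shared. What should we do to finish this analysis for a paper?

Hold off on that interpretation. If your toolbox uses linear autoregression, a few nonlinear connections can generate false ones across the cord, despite phase-shuffled controls.

Reanalyse with partial mutual information on mixed embedding (PMIME), which retains only delayed signals adding information about a site's future. Include every plausible conduction delay. A much sparser, different network puts all your original links in doubt, although PMIME itself can miss coupling confined to one frequency band. Real networks can be dense, and evidence on this problem is mixed, so benchmark both approaches on simulated cords with known connections.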